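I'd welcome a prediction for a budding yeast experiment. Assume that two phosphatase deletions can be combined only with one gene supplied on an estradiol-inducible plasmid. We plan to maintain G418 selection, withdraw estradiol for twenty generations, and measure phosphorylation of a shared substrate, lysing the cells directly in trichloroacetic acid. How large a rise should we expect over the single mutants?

Dephosphorylation during extraction is unlikely to trouble you, because the acid stops the enzymes. My hesitation is that something introduced to get the strain made is staying for the measurement. Being hard to make doesn't establish that a mutant is unable to live, and repressed genes often retain some output.

A trickle of phosphatase would give a smaller rise than true absence, so you could underestimate redundancy. Selection and plasmid load add shifts of unknown direction. Such plasmids can prove dispensable, but whether yours is must be checked for this gene pair.

Before settling for depletion, freeze a stock and passage several cultures in rich medium without G418 or estradiol. Take the earliest drug-sensitive colonies and check plasmid loss and both deletions by PCR. Sequence the parent, the plasmid carrier and the cured clones, and test any new mutation by adding back the intact gene and by disrupting it separately. If you obtain a healthy null without suppressors, measure the rise there, against plasmid-free controls in additive-free medium.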